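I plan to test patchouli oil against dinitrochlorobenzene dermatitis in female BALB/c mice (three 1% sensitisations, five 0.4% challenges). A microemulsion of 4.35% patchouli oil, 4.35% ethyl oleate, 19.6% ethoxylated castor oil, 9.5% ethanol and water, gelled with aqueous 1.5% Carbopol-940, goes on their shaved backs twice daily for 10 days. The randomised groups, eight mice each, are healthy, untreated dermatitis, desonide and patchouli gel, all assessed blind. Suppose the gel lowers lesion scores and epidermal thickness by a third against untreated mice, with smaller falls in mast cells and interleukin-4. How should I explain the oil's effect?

The comparison with untreated mice includes everything you put on the skin, so start with the amounts. At roughly 100 mg per application, each mouse gets at most about 4 mg of patchouli oil, alongside up to 4 mg of ethyl oleate, 20 mg of surfactant, 10 mg of ethanol and some 60 mg or more of water. Twenty applications deliver about 2 g of material, over 95% of it base.

Could that base produce a one-third improvement? The ethanol and free water largely evaporate within minutes to an hour, but the ester, surfactant and Carbopol remain as a film that is renewed twice daily. This can soften crusts, reduce water loss and ease scratching. Dryness and excoriation typically contribute directly to lesion scores, while barrier damage drives epidermal thickening and type 2 inflammation. A base effect of a few tens of percent is therefore plausible, with smaller falls in mast cells and interleukin-4 following from it. The surfactant and ethanol could instead irritate, so you cannot even assume the direction of the correction.

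If dosing overlaps the challenges, the film could also alter dinitrochlorobenzene uptake. That matters mainly when applications are close together, and separating them by several hours should reduce it.

You could conclude that the complete gel improves dermatitis, but you could not yet attribute any particular share to the oil. Neither desonide nor blinding separates oil from base. Add eight randomised dermatitis mice given the same gel without patchouli oil, with matched amount, pH and handling. Only improvement beyond that group would call for an explanation involving the oil.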